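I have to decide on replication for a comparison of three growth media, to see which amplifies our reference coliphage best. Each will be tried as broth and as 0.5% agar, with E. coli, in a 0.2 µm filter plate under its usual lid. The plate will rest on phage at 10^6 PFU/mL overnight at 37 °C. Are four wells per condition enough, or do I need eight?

Before counting wells, I notice that I'm treating their volumes as fixed, though each is unsealed above and porous beneath. Liquid in that position can slip away regardless of the supply it touches. Replication averages out scatter, but leaves a shared loss untouched.

Under the usual lid, my wells are liable to shrink, probably by evaporating, draining into the tray, or both. For the one coliphage on which this knowledge rests, that cover means depressed broth titres and no recovery from agar. Eight replicates could buy me eight zeros, and my ranking might reflect how each medium copes with water loss.

So the cover gets settled first. Every well will be closed with adhesive PCR film, firmly attached all round its rim, with the membranes kept free of pressure. The tray gets a lid and a strip of Parafilm. I needn't leave openings for oxygen or wicking, because phages both enter and amplify without them.

I'll pilot that arrangement with four wells per condition, plus host-free wells, which should end up close to the reservoir's titre. I'll compare starting and final volumes, and treat a shrunken well as a seal to fix and a measurement to repeat. Then I'll choose between four and eight from the scatter among sealed wells that held their volume.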